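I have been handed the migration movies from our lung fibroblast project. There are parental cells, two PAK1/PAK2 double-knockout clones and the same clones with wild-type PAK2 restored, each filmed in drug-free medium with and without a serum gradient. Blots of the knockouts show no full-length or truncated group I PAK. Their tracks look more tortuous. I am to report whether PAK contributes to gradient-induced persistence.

Do I need any extra conditions? I would if these were kinase inhibitors or an overexpressed kinase-dead mutant. In fibroblasts, those appear to leave PAK piling up as a scaffold that drives excess PI3K signalling, so they can all agree for the wrong reason. That picture varies among labs, and I would check phospho-AKT, rings and spreading in our cells, then try PI3K co-inhibition.

But these knockouts contain no group I PAK, even as a fragment. There is no inactive kinase to accumulate, so the ordinary comparison is the right one.

I will trim the tracks to equal durations and divide net displacement by path length. For each line and independent experiment, I will subtract persistence without the gradient from persistence with it. Then I will compare parental, knockout and restored cells, keeping speed and alignment separate.

If both clones respond less and restoring PAK2 repairs the response, I will report that PAK contributes. I will word that as a finding about the protein, since a knockout removes binding and catalysis together.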